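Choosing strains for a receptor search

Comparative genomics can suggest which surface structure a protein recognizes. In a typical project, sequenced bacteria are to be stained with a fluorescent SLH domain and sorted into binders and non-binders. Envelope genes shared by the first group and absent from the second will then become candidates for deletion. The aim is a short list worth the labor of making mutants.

One binder filed among the negatives can eliminate the right gene, and staining only in EDTA invites that mistake. With the LysBT1 SLH domain, Escherichia coli BL21(DE3) and Geobacillus stearothermophilus are fluorescent when untreated and dark in 10 mM EDTA. Check any other domain for this behavior. Such a loss does not identify a receptor, since ligand stripping and removal of cations, perhaps nonspecific bridges, both remain possible. Before comparing genomes, stain each strain with and without EDTA, and reserve the negative group for those dark in both.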